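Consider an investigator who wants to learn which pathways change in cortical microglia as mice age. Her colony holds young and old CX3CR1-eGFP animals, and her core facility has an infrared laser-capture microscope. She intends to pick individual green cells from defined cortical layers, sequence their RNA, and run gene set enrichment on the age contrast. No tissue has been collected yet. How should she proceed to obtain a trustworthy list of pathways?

The pathway list depends on a decision made at necropsy. Directly frozen brain usually fluoresces too weakly for confident picking, while paraformaldehyde lowers RNA yield and integrity. Sucrose preservation without fixative keeps bright cells recognizable and allows an RNA integrity number (RIN) above 8.

Perfuse with 20 ml of phosphate-buffered saline (PBS), followed by 20 ml of 20% sucrose in PBS. Refrigerate the brain overnight in 30% sucrose in PBS, freeze it in isopentane at −40 °C, and store it at −80 °C. Take frozen 8-µm sections through 70%, 95%, 100% and 100% ethanol for one minute each, then two five-minute xylene baths. Vacuum-dry for at least an hour and capture within three hours, pooling about 400 cells per mouse for ultra-low-input poly(A) sequencing.

Because experience with this preparation is limited, first check visibility and RIN on one dried slide. Before testing pathways, look for roughly tenfold enrichment of microglial markers over whole cortex in both age groups. Neighbouring processes accompany each cell, so verify the genes driving a pathway by in situ hybridization.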